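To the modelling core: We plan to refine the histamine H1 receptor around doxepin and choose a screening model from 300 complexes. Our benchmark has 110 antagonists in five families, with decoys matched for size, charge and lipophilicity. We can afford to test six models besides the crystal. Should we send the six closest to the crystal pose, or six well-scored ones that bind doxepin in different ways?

Reply: The usual worry is that decoys can be told apart by crude physical properties, but your matching addresses that. What concerns us is making resemblance to a known example the ticket to being tested. Good candidates that look wrong then vanish unexamined. In tumour sequencing, for instance, discarding nuclei rich in mitochondrial RNA as damaged can remove real cancer cells from dying regions.

Your first option would similarly treat an odd doxepin pose as damage, and could cost you the pocket best suited to the other families. Flipped poses, or those missing the canonical salt bridge, can give the top screening model, probably because the ligand is gone by the time the pocket is used. Close copies of the crystal pose can screen worse than the crystal itself.

Please take the second option. Keep about 25 complexes by docking and protein-quality scores, cluster their interaction fingerprints, and adjust the Jaccard cutoff from 0.6 until there are about six groups. Send each group's best scorer, even if it is the only member. We will compare them with the crystal and confirm on reserved antagonists.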